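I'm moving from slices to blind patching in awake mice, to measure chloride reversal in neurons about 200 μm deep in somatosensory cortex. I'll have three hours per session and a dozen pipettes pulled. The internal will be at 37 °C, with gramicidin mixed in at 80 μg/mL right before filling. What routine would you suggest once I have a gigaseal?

Changing preparations means that your sense of how long things take may no longer apply. People used to a slow process tend to sit beside attempts that, in a faster one, have already failed, and they run out of time for replacements.

If you give each seal the half hour to an hour you would in a slice, a few duds will finish your session with most of those pipettes unused.

Expect a good patch with your mixture to drop from around 1,100 MΩ to around 50 MΩ within ten minutes. We don't know why it is that fast. The word from one laboratory is that patches missing 100 MΩ by then never turn usable. So set a timer when you seal, read series resistance every half minute, and record when it levels out under 100 MΩ. Still over at ten minutes? Take the next pipette.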